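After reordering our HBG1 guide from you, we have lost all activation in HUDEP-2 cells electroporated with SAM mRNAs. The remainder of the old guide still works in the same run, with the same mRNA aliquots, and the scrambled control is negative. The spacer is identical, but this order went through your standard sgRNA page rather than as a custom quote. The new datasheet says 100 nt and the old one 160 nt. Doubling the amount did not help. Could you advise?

The new guide almost certainly has the standard scaffold. A conventional sgRNA is 100 nt, whereas the 160 nt SAM version includes two MS2 hairpins that recruit MS2-p65-HSF1. Without them, dCas9-VP64 still binds but usually activates poorly, and extra guide cannot compensate.

Please reorder as a custom synthesis, copying the full sequence and chemical modifications from the old datasheet and quoting the original order number. Comparing the two sequences should confirm that the hairpins are missing from the tetraloop and stem loop 2.

Meanwhile, keep the old guide in single-use aliquots at -80 °C, reserving some to test alongside the replacement at your original dose. If you cannot wait, the 100 nt guide is compatible with dCas9-VPR mRNA, which needs no hairpins, although activation may differ.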